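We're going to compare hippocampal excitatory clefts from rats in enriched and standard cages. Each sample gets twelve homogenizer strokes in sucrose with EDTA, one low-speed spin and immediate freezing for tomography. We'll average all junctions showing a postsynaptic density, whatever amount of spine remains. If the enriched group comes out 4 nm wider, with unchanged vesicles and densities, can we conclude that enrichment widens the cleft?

The words that catch my eye are "whatever amount of spine remains". You're pooling different states of damage, and membranes that are still stuck together aren't necessarily at their former distance. If spacing varies with damage, changing the proportions moves the mean without any change in the living tissue.

Enrichment, or simply uneven homogenizing, might alter how often spines reseal. More open remnants in that group would then look like widening in the animal.

The evidence is still narrow, but an open postsynaptic patch can go with a cleft about 30% wider than normal, roughly 40 nm instead of 31. Sealed compartments give about 32 nm. Vesicles and densities look alike in both classes, so their constancy wouldn't help you. Going from one-quarter open to three-quarters open would produce all of your 4 nm.

Score every junction as sealed, open or uncertain before measuring, and report the proportions and class means for each rat. A mixture effect should vanish within classes. Claim widening only if it persists between sealed terminals, and your standard-cage sealed values agree with intact synapses.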